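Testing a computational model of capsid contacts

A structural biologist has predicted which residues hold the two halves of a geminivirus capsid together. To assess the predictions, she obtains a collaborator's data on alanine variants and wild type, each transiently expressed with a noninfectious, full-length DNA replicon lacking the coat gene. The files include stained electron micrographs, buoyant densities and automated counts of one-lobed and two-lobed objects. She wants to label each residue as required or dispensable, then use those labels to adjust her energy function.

The labels must describe the interface that the model predicts, and a count of two-lobed objects does not. Full-length DNA allows unfused isometric shells to occur as doubles, even when the geminate interface cannot form. Their density is normal because their proportions of protein and DNA are similar. An essential residue could thus be labelled dispensable, and a correct model adjusted to fit the error.

Before fitting, return to the micrographs. Establish criteria on wild type and conceal the variant identities. Assign a particle to G only when a straight junction crosses its entire width. Assign pairs of rounded shells to D and lone shells to I, keeping doubtful cases apart. Compare G/(G + D + I) and G/(G + D) with identically handled wild type.

Geminates at the control frequency mark a tolerated substitution. Doubles and singles alone mark one that permits shell formation but disrupts the interface. Evidence for this mutant behaviour is limited and qualitative, so withhold unclear variants from the fit until class averages or cryo-EM resolve their junctions.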